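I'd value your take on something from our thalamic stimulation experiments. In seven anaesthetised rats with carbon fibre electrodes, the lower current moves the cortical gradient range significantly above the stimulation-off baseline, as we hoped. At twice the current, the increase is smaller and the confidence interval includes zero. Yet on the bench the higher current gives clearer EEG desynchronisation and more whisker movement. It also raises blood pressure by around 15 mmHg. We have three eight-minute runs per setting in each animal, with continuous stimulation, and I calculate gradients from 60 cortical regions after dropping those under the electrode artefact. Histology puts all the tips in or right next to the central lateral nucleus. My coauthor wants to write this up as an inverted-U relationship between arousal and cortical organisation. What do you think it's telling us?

So far it tells you that the lower current increases gradient range. One significant result and one non-significant result don't show that the currents differ, so calculate the paired high-minus-low difference across the seven rats. If its interval includes zero, a noisy plateau is the simplest reading.

Check your gradient settings too. The usual top 10% threshold leaves six connections per region and, with a normalised-angle kernel, may flatten a real expansion, though this is uncertain in rats. Rerun with cosine, checking that affinity graphs stay connected, and separately keep 50% and 90% of connections. Report every variant, and distrust a downturn that depends on the settings.

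If the drop holds up, I'd consider these causes in order.

1. Systemic signals or movement may be masking the effect. A 15 mmHg rise can alter BOLD under anaesthesia, and shared fluctuations can compress gradients. Compare motion and global signal amplitude, then see whether censoring and global signal regression close the gap.
2. The response may fade during eight minutes of stimulation. Compare early and late halves, and record bench EEG for the full duration.
3. The higher current may recruit neighbouring nuclei despite correct tip placement. Look for new cortical territories in the difference maps.

Next time, use four or five currents in randomised order, with EEG and arterial pressure recorded in the scanner. Add a stimulation-off run with phenylephrine titrated to the same pressure rise. An inverted U becomes credible if range falls while EEG arousal keeps rising, and neither pressure nor motion explains it.

If you write up now, report expansion at the lower current, with no evidence of further expansion at the higher one.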